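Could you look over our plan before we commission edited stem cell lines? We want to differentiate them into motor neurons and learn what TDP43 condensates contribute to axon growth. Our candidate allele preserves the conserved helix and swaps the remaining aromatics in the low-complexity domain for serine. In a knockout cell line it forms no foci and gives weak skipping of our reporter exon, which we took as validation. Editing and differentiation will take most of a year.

Going ahead now could attribute an axon defect to lost condensates when it really comes from separately damaged splicing. Your allele removes the two tryptophans beside the helix. By a mechanism still unknown, they promote skipping, yet the protein condenses without them. Weak reporter activity is therefore no validation.

1. Redesign the allele so that only phenylalanines in the disordered C-terminal segments become serine. Retain the helix, tyrosine and tryptophans. This narrower change should prevent condensation while preserving most skipping.

2. Make a separate allele replacing just those two tryptophans, to show what impaired splicing looks like when condensation survives.

3. Compare foci at equal nuclear concentrations, then test purified full-length proteins with and without RNA.

4. Before editing, measure endogenous targets in stable lines near normal expression. A reporter can make a defect look much worse than native transcripts do.

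5. Take wild type and both alleles into neurons, and repeat the condensation and splicing checks there.

The evidence for this separation comes from exon skipping in one cultured line, so neuronal roles remain open.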